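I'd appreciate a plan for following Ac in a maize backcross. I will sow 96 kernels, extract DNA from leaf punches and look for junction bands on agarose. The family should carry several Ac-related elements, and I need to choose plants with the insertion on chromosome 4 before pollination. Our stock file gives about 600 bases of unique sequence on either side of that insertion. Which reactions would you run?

The standard choice is ordinary PCR with two specific primers, whose weakness is that it cannot reach an insertion with an unknown flank. For those insertions, you would copy outward from Ac, briefly let a tailed degenerate primer bind, and reamplify from the shared tail. Your stock file already supplies the flanks of the only insertion you need, so ordinary PCR is right.

1. Choose a primer in the left flank pointing toward the insertion, and an Ac primer pointing out toward it. Match their melting temperatures and aim for a product of roughly 300–500 bases. The flank primer makes the product specific to this site even though related elements lie elsewhere.
2. Choose a right-flank primer facing the left one. This pair detects the chromosome without the insertion and shows that DNA from a noncarrier can be amplified. Check both flank primers against the maize genome for other matches.
3. Set up two reactions per plant, one for the junction and one for the empty site. Use about 30 ng DNA and 0.2 µM of each primer in your usual mix.
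4. Include the carrier parent, the noncarrier parent and a water blank for each pair.
5. Run 30–35 cycles at the annealing temperature appropriate to the primers, with about a minute of extension for Taq. That suits these short products and will not normally span an intact Ac.
6. Separate the products on 1.5% agarose. A junction band of the predicted size identifies a carrier. Carriers in this backcross should also show the empty-site band from their other chromosome.
7. Score plants with only the empty-site band as noncarriers. If neither reaction works, extract that plant's DNA again and repeat both.
8. Tag the plants with the predicted junction band and use them for your pollinations.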